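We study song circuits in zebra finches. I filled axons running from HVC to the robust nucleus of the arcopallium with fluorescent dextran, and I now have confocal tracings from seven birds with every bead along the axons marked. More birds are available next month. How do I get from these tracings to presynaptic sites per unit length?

Divide bead count N by axon length L, and call the result varicosity density. Dextran reveals where an axon is wide, which is an imperfect guide to where it makes synapses. You will have counted some non-synaptic beads and passed over any synapses on unswollen axon.

Do not borrow a mouse correction. Even there, results range from roughly two thirds of swellings being synaptic to nearly all, for unresolved reasons. Use next month's birds to find out what holds in finches.

1. Image axons together with labelled vessels, then collect volume electron microscopy of the same tissue, at least 40–50 µm per side.
2. Fit an affine registration to vessel branch points. Identify each axon by its path, and confirm it by bead positions.
3. Record p, synaptic beads divided by all beads examined.
4. Inspect the shafts too, and record s, optically detected presynaptic sites divided by all presynaptic sites.

Your estimate is p × N / (s × L), with uncertainty from both fractions and from resampling birds. Until then, accompany N / L with a sensitivity range using stated low and high assumptions for each fraction.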